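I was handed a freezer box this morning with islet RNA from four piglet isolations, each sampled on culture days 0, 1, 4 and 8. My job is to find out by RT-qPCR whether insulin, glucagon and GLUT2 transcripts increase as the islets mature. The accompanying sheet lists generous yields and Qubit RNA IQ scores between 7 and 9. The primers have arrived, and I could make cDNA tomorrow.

Those scores don't clear the box, because IQ can look fine for RNA too broken to amplify well. I should assume that days 0 and 1 have an RNA integrity number (RIN) of around 2 or 3 until I see otherwise. Acinar cells, the probable RNase source, are mostly gone by day 3, so better RNA alone could give me the very rise I'm looking for. I can't count on normalization when transcripts decay at different rates.

So all sixteen tubes go on the Bioanalyzer first, and I'll ask for the harvest notes on acinar content. I want comparable RINs across days, ideally at least 7. I'll be wary between 5 and 7 and set aside anything lower. Then I'll check that boundary by plotting raw reference Ct against RIN at equal input.

If both early days fail, I'm comparing day 4 with day 8 and reporting the RINs and exclusions. The case against IQ rests on little data, so I'll also amplify the reference gene from the rejects and see which score tracks Ct.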